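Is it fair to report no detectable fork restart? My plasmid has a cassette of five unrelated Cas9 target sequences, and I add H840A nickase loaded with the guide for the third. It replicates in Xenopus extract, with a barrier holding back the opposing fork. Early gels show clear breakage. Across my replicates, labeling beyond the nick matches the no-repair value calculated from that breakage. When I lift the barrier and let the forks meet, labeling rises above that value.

You load only one guide, so just one of those five sequences is an active target. Cas9 can mask repair synthesis when it is directed to several adjacent sites, probably by staying bound there. The four unmatched sequences create no such cluster, and your barrier-free reaction confirms that repair is detectable on this plasmid.

Keep the construct and report no detectable restart under these conditions, giving the uncertainty around your baseline comparison. That is the expected behavior of a lone collapsed fork in this extract, where completion depends on forks converging.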